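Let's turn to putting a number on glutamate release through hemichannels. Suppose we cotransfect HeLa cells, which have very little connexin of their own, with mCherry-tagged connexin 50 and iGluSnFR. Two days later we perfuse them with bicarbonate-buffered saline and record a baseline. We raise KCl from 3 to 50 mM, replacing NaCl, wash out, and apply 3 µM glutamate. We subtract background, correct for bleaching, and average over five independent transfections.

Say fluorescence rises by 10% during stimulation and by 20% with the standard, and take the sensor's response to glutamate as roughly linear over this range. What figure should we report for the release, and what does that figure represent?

With a linear response, the calibration is a simple proportion: 3 µM multiplied by 10/20 gives 1.5 µM.

The main question is whether potassium could produce that signal without connexin 50. A direct effect on the sensor would have to equal half the response to the standard to explain it. That is unlikely, because replacing NaCl preserves ionic strength and osmolarity, while bicarbonate buffering at constant CO2 holds extracellular pH steady. Release through native pathways is also possible, but HeLa cells have little connexin, lack neuronal depolarization-triggered vesicle release, and should swell only modestly during a brief isosmotic exposure. Sensor-only cells given the same KCl step would confirm the attribution and are expected to show little response.

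The figure to report is about 1.5 µM, with its variation across the five transfections. It represents the depolarization-evoked rise in glutamate concentration at the outer cell surface, most plausibly through connexin 50 hemichannels. Because it reflects the balance between release, diffusion, uptake and washout, it applies to these expression and perfusion conditions and is not a total amount released, a flux or a single-channel permeability.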